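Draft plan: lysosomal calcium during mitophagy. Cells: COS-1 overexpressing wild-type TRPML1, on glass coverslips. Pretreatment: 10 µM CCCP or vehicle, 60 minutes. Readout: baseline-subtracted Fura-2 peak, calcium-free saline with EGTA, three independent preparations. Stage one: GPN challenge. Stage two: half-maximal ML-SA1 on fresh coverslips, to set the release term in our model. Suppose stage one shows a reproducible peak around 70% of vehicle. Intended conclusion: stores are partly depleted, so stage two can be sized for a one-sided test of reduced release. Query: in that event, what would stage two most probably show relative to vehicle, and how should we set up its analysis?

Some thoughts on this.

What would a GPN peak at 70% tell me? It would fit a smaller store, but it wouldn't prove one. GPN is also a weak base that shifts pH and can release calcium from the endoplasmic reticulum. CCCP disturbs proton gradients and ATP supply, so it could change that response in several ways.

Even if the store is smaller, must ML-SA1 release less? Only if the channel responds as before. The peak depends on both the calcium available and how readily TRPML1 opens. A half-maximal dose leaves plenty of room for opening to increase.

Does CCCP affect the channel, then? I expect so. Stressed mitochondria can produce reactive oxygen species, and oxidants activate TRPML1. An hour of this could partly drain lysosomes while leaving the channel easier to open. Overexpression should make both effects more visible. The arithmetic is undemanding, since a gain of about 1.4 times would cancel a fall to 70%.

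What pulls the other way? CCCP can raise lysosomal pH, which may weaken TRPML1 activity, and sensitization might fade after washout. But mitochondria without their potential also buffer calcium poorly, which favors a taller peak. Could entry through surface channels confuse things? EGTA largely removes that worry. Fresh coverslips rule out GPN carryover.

Would so many channels simply empty the store, making the peak follow its content? Not necessarily. The peak is set by how fast release outruns clearance, and most of the calcium is still there. If oxidants doubled opening, for illustration, 70% of the driving force would give 1.4 times the release. Activation sustained enough to drain lysosomes makes a gain beyond break-even plausible.

So my prediction is a larger ML-SA1 peak than vehicle, even with overexpression and a smaller GPN response. A one-sided test for reduction could not detect it.

Run stage two with a two-sided test, paired by preparation and sized from pilot variability. Give GPN and ML-SA1 to separate sister coverslips, confirming that the agonist dose leaves room for a rise. For each probe, divide the baseline-subtracted CCCP peak by its vehicle peak. A GPN ratio below one with an agonist ratio above one suggests sensitized, tonically leaking channels. Set the model's release term from the measured agonist response, separately from store content.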